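Averaging something that changes with something that doesn't makes a large, specific effect look small and vague. Today's reading gave me an example. Brush someone's visible hand together with a rubber one, and both can feel owned and touched. Swap in a wrong-sided rubber hand, and ownership falls while doubled touch apparently persists. A combined questionnaire score can miss the fall, so ownership needs its own score.

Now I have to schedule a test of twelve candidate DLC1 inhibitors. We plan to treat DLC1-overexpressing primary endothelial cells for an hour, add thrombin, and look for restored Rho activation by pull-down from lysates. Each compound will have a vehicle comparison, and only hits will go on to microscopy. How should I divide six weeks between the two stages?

My first stage is a combined score too, with cellular locations in place of questionnaire items. Basal-membrane Rho is the ownership item, and Rho elsewhere is the touch item that stays high regardless. Vehicle-treated DLC1 cells will already give a strong thrombin band, leaving a real inhibitor almost nothing to restore. I could spend weeks discarding the compounds we want.

Unlike the psychologists, I won't have individual answers to go back to after lysis. DLC1 can block basal Rho activation without lowering total RhoA-GTP, so microscopy has to be the screen itself.

I'll book total internal reflection fluorescence (TIRF) time from week one and coexpress dT-2xrGBD, which moves to endogenous active Rho. Each recording takes 15 minutes, 3 before thrombin and 12 after. A pilot with GFP, wild-type and catalytically dead DLC1 will set cell numbers, and the remaining weeks go to at least three independent runs. A hit should restore the baseline-normalised rise at 2 minutes.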